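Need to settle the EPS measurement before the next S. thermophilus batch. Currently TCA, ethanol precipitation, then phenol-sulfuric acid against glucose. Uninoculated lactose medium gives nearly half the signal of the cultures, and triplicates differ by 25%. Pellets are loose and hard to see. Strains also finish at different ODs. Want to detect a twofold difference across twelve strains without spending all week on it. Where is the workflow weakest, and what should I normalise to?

The weakest step is probably separating EPS from medium carbohydrate. Lactose gets carried into ethanol pellets, yeast extract contributes mannans, and phenol-sulfuric acid detects both. Losing bits of loose pellet likely explains the scatter.

1. Harvest equal volumes at the same growth phase. Keep the TCA step consistent, and spin out cells and protein.
2. Add three volumes of cold ethanol, leave overnight at 4°C, and spin at 12,000 g or more for 30 minutes. Mark the pellet side and pipette off the liquid. Avoid glycogen carrier, which reacts in the assay.
3. Redissolve in water and dialyse all samples in parallel at 12 to 14 kDa for 24 to 48 hours, with several water changes. Record the recovered volumes. A second precipitation is quicker, but risks more pellet loss.
4. Read at 490 nm and subtract identically processed uninoculated medium.

Try this first on medium and one strain in triplicate, aiming for a CV below 15%. If the blank stays high after dialysis, ultrafilter the yeast extract or use defined medium.

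Report mg glucose equivalents per litre, then divide by harvest OD to compare production per biomass. Chain length affects OD, so confirm the best strains against cell dry weight. Three independent cultures each should then resolve twofold differences in about three days, mostly waiting.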